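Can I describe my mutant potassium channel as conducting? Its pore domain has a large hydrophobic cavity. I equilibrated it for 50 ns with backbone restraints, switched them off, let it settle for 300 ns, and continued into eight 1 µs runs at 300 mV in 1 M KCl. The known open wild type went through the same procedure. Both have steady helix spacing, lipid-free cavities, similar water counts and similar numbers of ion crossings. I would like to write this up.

Yes, that is the right reading of these runs.

A wet, conducting cavity can mislead when the backbone stays restrained during the measurement. Some pores shut by bringing their inner helices slightly closer and presenting hydrophobic side chains to the water, which then retreats. A protein held in its starting shape cannot make that change and may look open for that reason alone.

You switched the restraints off before settling and production. Your helices had the opportunity to move, their spacing is steady, and the cavity remained as wet as that of an identically treated open channel. That source of false conduction is absent, and you need no additional relaxation stage.

Go ahead and calculate each replica's current as I = Ne/t, where N is the net number of potassium crossings, e is the elementary charge and t is the analyzed time. Give the mean and spread for both proteins alongside their water counts. State the force field, voltage and salt concentration, and say that the relaxed mutant pore conducts comparably to the open wild type under those conditions.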